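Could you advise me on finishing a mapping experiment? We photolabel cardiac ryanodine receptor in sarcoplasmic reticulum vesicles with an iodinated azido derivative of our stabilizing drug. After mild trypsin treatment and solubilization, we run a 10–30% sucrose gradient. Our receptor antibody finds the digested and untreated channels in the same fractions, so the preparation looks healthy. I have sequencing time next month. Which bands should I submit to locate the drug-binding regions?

Most people would cut out the radioactive bands from the antibody-positive fractions. That could miss your main target. The antibody follows only pieces bearing its epitope, and a cleaved channel can lose a sizable domain in detergent while sedimenting almost normally. Support for this is limited, but you can check it directly.

1. Prepare parallel gradients of untreated receptor and of digests labeled with and without excess unlabeled drug.
2. Stain and autoradiograph gels covering the whole tube, including the pellet.
3. Submit competable bands from every depth. Pay particular attention to the light fractions, where a receptor fragment could hide among labeled calcium pump material. Competition alone won't distinguish them.
4. Sum each receptor fragment's competable counts across fractions, adjusting for loading, and see whether together they account for the untreated receptor's label.
5. Label and trypsinize purified receptor, then electrophorese it without a gradient. Labeled bands absent from your peak point toward shedding, although purified protein may react differently.

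Then align labeled and unlabeled fragments on the sequence, grouping precursors with their products, to define your candidate regions.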